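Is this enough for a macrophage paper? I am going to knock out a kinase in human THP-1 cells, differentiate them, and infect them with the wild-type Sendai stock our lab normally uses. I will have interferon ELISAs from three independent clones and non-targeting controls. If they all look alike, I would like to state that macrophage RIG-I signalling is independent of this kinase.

More clones make the measurement firmer, but they all answer the same narrow question. Mouse embryonic fibroblasts without TRAF6 make a full interferon response to wild-type Sendai. The same cells make too little IL-6 with that virus, and lose some of their interferon when stimulated in other ways. Whether this carries over to human macrophages or your kinase is unsettled, so I would check as follows.

The biggest improvement is to change what you put on the cells. Run an established Sendai strain with a defective C antagonist next to your usual stock, in knockouts and controls. A V-deficient strain will also do. A multiplicity of 10 with ELISA at 24 hours works in fibroblasts, so confirm that it suits your controls. Add something unrelated, such as transfected in vitro-transcribed double-stranded RNA. You are looking for a reduction, which may leave plenty of signal.

Next, test the supernatants for IL-6, IFNα and IFNβ, and treat these as separate answers. If IL-6 is down, look at NF-κB by DNA binding or IκBα transcripts.

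Then examine both IRF3 and IRF7, because IRF3 dimers form normally without TRAF6 even when interferon is reduced. IRF7 starts out scarce in fibroblasts, and the approach is to express it equally in both genotypes and blot for phosphorylation. In mouse cells, IFNα transcripts other than α4 are an indirect readout, but do not assume that human subtypes correspond. If you use transcripts, begin early and measure secreted protein too, since an early deficit can reverse while secretion stays low.

Finally, re-express the kinase and repeat whichever stimulus exposed a defect. There may be none to find: TAK1-deficient fibroblasts make normal interferon and IL-6 even with the C mutant.

Claim a contribution if you get rescue, and independence only if all stimuli, readouts and times look normal. If you submit with just the planned ELISAs, state the virus, dose, time and cell type, and leave the kinase's role undecided.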